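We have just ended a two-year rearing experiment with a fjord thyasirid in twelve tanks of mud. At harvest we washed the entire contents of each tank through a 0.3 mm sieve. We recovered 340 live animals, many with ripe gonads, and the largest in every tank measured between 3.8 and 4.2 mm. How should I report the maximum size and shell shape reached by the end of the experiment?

You can report 4.2 mm directly as the maximum among animals alive at harvest. A repeated size ceiling can mislead when sledges or cores sample only the surface or a small part of the seabed, leaving deep, scarce or clustered large animals uncollected. You sieved everything in every tank, so a larger survivor had nowhere to be missed.

Go ahead with the ordinary summary.

1. Measure length, height and width along the same axes for every shell.
2. Give the count, median and range of lengths for each tank, treating tanks as the replicates for any overall estimate.
3. Plot the ratios of height and width to length against length, and photograph small, middling and large examples.
4. State the length of the smallest ripe animal and the number examined for gonads.

A suitable sentence is: "After two years under these conditions, surviving animals reached 4.2 mm, with tank maxima of 3.8 to 4.2 mm." Mention the complete sieving in your methods. No further collecting is needed to support that result.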